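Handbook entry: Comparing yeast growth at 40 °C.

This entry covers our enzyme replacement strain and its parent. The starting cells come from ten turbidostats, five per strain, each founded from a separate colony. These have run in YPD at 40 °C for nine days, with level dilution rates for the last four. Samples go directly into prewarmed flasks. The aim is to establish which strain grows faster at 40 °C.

Yeast recently moved from 30 °C can conceal a heat advantage for a day or two and need about seven daily passages before comparison. These cells already grow steadily at 40 °C, so one growth curve each will do.

1. Start one flask per turbidostat at OD600 0.1, so that replicates stay independent.
2. Incubate at 40 °C and read hourly to capture exponential growth.
3. Fit ln(OD600) against time over that phase, because the slope is the growth rate.
4. Compare the strains' slopes with Welch's t-test, which allows unequal variances.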